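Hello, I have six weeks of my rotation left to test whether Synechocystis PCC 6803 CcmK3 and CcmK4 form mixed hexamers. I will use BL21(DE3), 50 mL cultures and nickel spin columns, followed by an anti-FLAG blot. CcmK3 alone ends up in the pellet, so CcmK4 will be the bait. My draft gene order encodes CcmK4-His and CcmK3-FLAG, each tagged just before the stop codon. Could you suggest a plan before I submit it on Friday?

Change the order so that His sits on the N-terminus of CcmK4, leaving FLAG on the C-terminus of CcmK3. Your draft could understate mixing, because C-terminally tagged CcmK4 appears to be proteolysed and same-end tags give weaker signals. CcmK4 should rescue CcmK3's solubility.

Also order a control co-expressing His- and FLAG-tagged CcmK4. Verify intact bait, then expect a clear CcmK3 band below that control's intensity.

This advice comes from qualitative blots. If you add other paralogs, co-express all four tag-position combinations against a matching control before settling on a parent plasmid.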